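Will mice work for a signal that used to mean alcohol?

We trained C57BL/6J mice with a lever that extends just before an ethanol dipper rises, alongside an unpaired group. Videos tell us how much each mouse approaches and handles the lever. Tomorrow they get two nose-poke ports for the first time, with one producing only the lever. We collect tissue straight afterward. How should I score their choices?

Postpone tissue collection until you have run about four daily, ethanol-free tests. In rats, ethanol-cue reinforcement can escape the first test, surfacing only on certain later days and sometimes only in lever-engaging animals (sign-trackers). Score active minus inactive pokes against unpaired controls across days, and contrast sign-trackers with other paired mice.

Brief habituation does not assure earlier detection, and blaming port exploration remains speculative. This pattern comes from one laboratory's rats, while other laboratories commonly get single-session effects with food cues and describe no habituation. Check each day's preference to learn how your mice behave.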